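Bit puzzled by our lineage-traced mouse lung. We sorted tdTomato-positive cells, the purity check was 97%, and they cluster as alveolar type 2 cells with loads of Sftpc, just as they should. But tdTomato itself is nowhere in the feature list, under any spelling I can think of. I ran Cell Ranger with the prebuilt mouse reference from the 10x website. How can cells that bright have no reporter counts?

The prebuilt mouse reference doesn't contain tdTomato, so Cell Ranger couldn't count it. Your sort sounds fine, and the reads should still be in your FASTQs.

- Add the reporter as an extra contig in the mouse FASTA. Include the transcribed sequence through to the polyadenylation site, because 3' reads in Ai9 or Ai14 largely land in WPRE and beyond.
- Add a GTF exon line spanning it on the correct strand, with gene_id, transcript_id and gene_name.
- Run cellranger mkref, then rerun cellranger count for every sample.

For a quick preview, align the BAM's unmapped reads to that contig. Expect some zeros from dropout even in bright cells. Unrecombined cells can also produce some reporter reads, so keep the sort as your main evidence of lineage.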